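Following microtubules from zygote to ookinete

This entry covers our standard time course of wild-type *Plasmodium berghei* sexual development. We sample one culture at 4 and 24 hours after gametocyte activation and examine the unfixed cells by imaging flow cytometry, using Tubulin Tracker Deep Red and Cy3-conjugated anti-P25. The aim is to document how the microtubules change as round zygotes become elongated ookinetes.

The 24-hour sample needs partial permeabilization before staining. Intact zygotes label at 4 hours, but intact ookinetes stay almost dark despite having about 60 subpellicular microtubules. Staining both directly would make assembly look like loss.

1. Make enriched PBS by adding 2 mM HEPES, 2 mM glucose, 0.4 mM sodium bicarbonate and 0.01% BSA to PBS. It serves for treatment, washing and staining.
2. Harvest the cells and pass ookinetes through a 26-gauge needle to separate clumps. Keep an aliquot untreated so that you can see what permeabilization changes.
3. **Expose the remaining 24-hour cells to 250 µg/mL L-α-lysophosphatidylcholine in enriched PBS for 2 minutes, then wash in enriched PBS.** This lets dye into some ookinetes. The 4-hour cells admit it unaided.
4. Stain every tube with Tubulin Tracker at 1:2000 and anti-P25 in enriched PBS for 45 minutes at room temperature.
5. Resuspend in calcium- and magnesium-free Dulbecco's PBS, remove aggregates with 40 µm mesh and acquire.
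6. Gate on P25, then circularity and aspect ratio. Leave tubulin out of the gates so that dark cells are counted. Round P25-positive cells at 24 hours may be unfertilized females or arrested zygotes.
7. Report the fraction labeled and compare patterns, expecting an early focus and a later peripheral array. Brightness depends partly on dye access, so it cannot rank polymer content.
8. If few ookinetes label, adjust the lipid concentration and exposure. Use the mildest effective treatment, because gating relies on preserved shape.
9. Confirm apparent defects by fixed-cell immunofluorescence or electron microscopy, since a dark cell may just have excluded dye.

The evidence is qualitative and results differ between labs, so check that your treated ookinetes show peripheral signal that the untreated aliquot lacks. Run any intermediate time point both ways, because the barrier's onset is unknown. Do not assume that treated cells remain viable or motile.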